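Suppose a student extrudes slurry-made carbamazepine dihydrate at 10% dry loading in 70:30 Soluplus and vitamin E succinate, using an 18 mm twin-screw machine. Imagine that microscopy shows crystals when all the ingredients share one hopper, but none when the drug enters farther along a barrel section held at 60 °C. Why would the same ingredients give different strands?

Question 1: What is happening?

Dihydrate kneaded vigorously into molten polymer turns amorphous within roughly a minute, unlike anhydrous drug. In practice, operators find that one-hopper feeding cancels this advantage.

Question 2: What causes it?

The cause is unsettled. Dehydration may leave disordered drug that recrystallizes unless flowing polymer is waiting, or it may yield finer, faster-dissolving particles.

Question 3: What should the student do?

Melt polymer and plasticizer at 140 °C, cool to 60 °C if torque allows, and dose the dihydrate separately, immediately upstream of a 90° kneading element at 200 rpm.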